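In steady-state assays of the polyamine acetyltransferase SpeG from Staphylococcus aureus, the kinetic constants depend heavily on the protocol. One that combines polyamine pre-incubation, detergent, a lower temperature, far less enzyme and more acetyl-CoA gives over a thousandfold higher apparent catalytic efficiency than adding untreated enzyme last, without detergent, at 37 °C. Turnover rises and the half-saturating concentration falls for both spermine and spermidine. Spermine curves change from sigmoidal to hyperbolic, while spermidine curves remain cooperative, though less so. Weak activity or cooperativity in one assay therefore cannot be taken as a fixed property of the enzyme.

Which change matters is not established. Spermine binds an allosteric site and shifts a loop there, so prior exposure to polyamine may prime the enzyme. Alternatively, the warmer, detergent-free assay may lose active enzyme, or consume enough substrate to understate rates.

Use the changes together. These amounts work with tag-cleaved, reductant-free enzyme.

1. Prepare 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Omit albumin, which can be acetylated.
2. Store enzyme at −80 °C at 100 µg/mL in this buffer with 4 mM of the test polyamine. Pre-incubation begins here, so keep some enzyme polyamine-free as the untreated control.
3. Make a 40× stock in buffer with 0.4 mM polyamine, for about 1 nM final monomer with spermine or 2.5 nM with spermidine.
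4. Dilute twentyfold into buffer with twice each final polyamine concentration. Cover up to 1.5 mM final, counting about 10 µM carryover. No holding time is established, so check whether waiting longer changes rates.
5. Start 50 µL of this mix with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Incubate for five minutes at 22 °C.
6. Stop with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 405 nm against enzyme-free blanks and thiol standards.

This recipe can also deplete substrate at low polyamine, so check that product rises linearly with time. If not, first try less enzyme or time. Compare Hill and Michaelis–Menten fits.

Higher turnover and apparent affinity after pre-incubation are also reported for Bacillus thuringiensis SpeG. Whether the effect holds for other homologs or tagged enzyme is not established, nor is which protocol reflects behavior in cells. With any SpeG, compare pre-incubated and untreated enzyme under otherwise identical conditions before crediting or dropping pre-incubation. For the staphylococcal enzyme, adopt the whole protocol and report the conditions and order of addition.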